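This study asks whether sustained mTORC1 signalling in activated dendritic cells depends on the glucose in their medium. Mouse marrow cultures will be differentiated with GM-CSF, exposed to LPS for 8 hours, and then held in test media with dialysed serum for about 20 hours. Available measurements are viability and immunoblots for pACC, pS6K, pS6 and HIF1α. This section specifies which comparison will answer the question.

The customary test exchanges glucose for galactose, but these cells then respire well enough that AMPK stays off and mTORC1 stays on, giving a false impression of glucose independence. We will therefore base our conclusion on a glucose series of 10, 5, 2, 1 and 0 mM without any substitute sugar. Dependence will be declared if viable cells gain pACC while pS6K and pS6 move towards the level set by 20 nM rapamycin. HIF1α loss alone will not qualify, since it also occurs in galactose with mTORC1 active.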